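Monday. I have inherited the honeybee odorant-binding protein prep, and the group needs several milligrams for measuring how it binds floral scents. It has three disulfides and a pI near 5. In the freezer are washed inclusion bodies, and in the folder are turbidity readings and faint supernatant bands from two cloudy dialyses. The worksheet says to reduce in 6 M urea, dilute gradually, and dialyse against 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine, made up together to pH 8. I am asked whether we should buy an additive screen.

Writing "arginine failed" would be premature, because it has only been tried after neutralisation. Our jar is the free base, which should push that phosphate to around pH 10–10.5. The acid used to reach 8 may have removed something useful. My protein would carry more negative charge up there, and its disulfides should reshuffle faster.

I will fix the phosphate and salt at 8.0, stir in 8.71 g/L arginine afterwards, and simply note the cold pH. Two portions will get HCl, to 9 and to 8. Each bath gets a small bag at 0.5 mg/mL or less, for 16 hours plus 6–12 after a change.

Clear liquid will not convince me. Alongside turbidity, soluble yield and a non-reducing gel, I need total ligand-binding capacity, measured at the same pH throughout. That decides where the remaining protein goes.

I have little evidence that this carries over between proteins. The pI is safely far from 10, but alkali can still do harm, so I will use fresh urea, keep everything cold and finish on time.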